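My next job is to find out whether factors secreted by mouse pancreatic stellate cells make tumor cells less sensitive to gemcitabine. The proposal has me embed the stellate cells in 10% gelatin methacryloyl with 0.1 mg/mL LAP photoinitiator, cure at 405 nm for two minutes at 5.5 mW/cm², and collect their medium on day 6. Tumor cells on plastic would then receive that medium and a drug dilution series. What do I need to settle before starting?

The stellate cells will be sitting in LAP when the lamp comes on. At this dose, that pairing stops mouse pancreatic stellate cells from multiplying and kills many. An unchanged drug curve could then mean too few secreting cells, while a shifted one could reflect material spilled by dying cells. A glance down the microscope would only show me round cells that look quiet.

So the important work comes before embedding. I'll give them two hours at 37 °C in medium with 5 mM N-acetylcysteine, using a neutralized stock of this antioxidant. Then I'll wash three times in phosphate-buffered saline, harvest, mix into the gel solution at a million cells/mL and cure straight away. Ordinary medium afterward keeps added antioxidant out of my drug assay.

Protection is partial, so I'll stain spare gels for live and dead cells on day 1 and at collection, noting number and spreading. Cell-free cured gels will supply control medium.

I can't assume the benefit outlasts a week. I'll keep the day 6 collection and use pretreated cells throughout.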